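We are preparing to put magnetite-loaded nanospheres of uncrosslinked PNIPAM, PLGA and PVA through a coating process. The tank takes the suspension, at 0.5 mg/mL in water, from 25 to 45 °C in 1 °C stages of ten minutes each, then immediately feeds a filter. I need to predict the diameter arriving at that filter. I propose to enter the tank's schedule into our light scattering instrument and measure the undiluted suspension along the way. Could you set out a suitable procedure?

Copy the tank's schedule exactly, including every hold, just as you propose. The size these particles reach depends on how quickly they pass through the transition near 32 °C, so matching that passage is what makes the prediction useful.

Slow steps cause trouble when someone wants to know whether the particles can shrink, and by how much. Magnetite-loaded blends that roughly halve in diameter after a direct jump barely change at about 0.1 °C/min, so that question needs a jump at a stated rate. Your tank, however, really does warm that slowly. A jump would describe a different heating history and lead you to expect smaller particles than the filter will receive.

1. Take suspension in the process water at the process concentration of 0.5 mg/mL. Keep both unchanged for the measurement.
2. Record the starting distribution at 25 °C.
3. Programme the same 1 °C stages up to 45 °C. Fit the readings inside each ten-minute stage, so that acquisition and automatic equilibration do not stretch the schedule.
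4. Measure at every stage, and check the temperature log against the tank's profile, especially from 30 to 36 °C.
5. Take the final reading at the moment the tank would discharge. Stability after slow heating isn't established, so use the value from that moment.
6. Report the diameter with the full schedule, achieved rate, medium, concentration and time at 45 °C. State whether the distribution is weighted by intensity or volume.

Expect the final diameter to lie close to the starting one. With this heating history, that is normal for responsive spheres and gives you no reason to speed up the run. Go ahead with your stepped programme, and specify the filter from the distribution it gives at 45 °C.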